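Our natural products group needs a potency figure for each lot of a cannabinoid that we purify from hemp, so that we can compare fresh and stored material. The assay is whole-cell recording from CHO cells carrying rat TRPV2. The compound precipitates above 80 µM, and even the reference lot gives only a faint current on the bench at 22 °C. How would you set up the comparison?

Prime each cell once, without compound, by heating to about 60 °C at 5 °C/s. Then run the entire series at a constant 42 °C. Priming enlarges the response, but at 22 °C it can keep growing for minutes, so early readings would misstate potency.

Use one cell per coverslip, let each ascending concentration plateau, subtract the primed 42 °C baseline, and fit a Hill curve. Compare apparent EC50 values only if the curves level off by 80 µM. This approach is lightly tested, so try it on your reference lot first.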